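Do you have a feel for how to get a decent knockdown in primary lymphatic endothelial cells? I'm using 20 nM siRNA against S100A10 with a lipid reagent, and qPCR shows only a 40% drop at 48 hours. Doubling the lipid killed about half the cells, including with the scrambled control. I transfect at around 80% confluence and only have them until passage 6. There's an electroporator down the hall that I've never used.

My best bet is to transfect at lower density, around 50 to 60%, and do it twice at your original lipid dose. The deaths with scrambled siRNA point to lipid toxicity.

Use RNAiMAX or another siRNA-specific reagent, starting around 3 to 4 µL per well of a six-well plate with 20 nM siRNA. Transfect in Opti-MEM for four hours without antibiotics or heparin, which is in many endothelial media and disrupts the complexes. Return to complete medium, repeat 24 to 48 hours later, and harvest 48 hours after that.

On the same plate, include a validated positive control such as GAPDH siRNA and two or three other S100A10 sequences:

- If the control drops by 80% but S100A10 doesn't, change the sequence or use a pool.
- If both are poor, delivery is limiting, so try the electroporator. For a Nucleofector or Neon, start with the manufacturer's HUVEC settings, about 500,000 cells per 100 µL and 100 to 300 nM siRNA, then plate straight into warm medium on coated dishes.
- If electroporation also fails, or you need lasting knockdown, use lentiviral shRNA at passage 2 or 3.

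Check protein at 72 to 96 hours, using a 15% gel and 0.2 µm membrane because S100A10 is only 11 kDa. Optimize on your oldest cells and save the early passages for experiments.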